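Why would anyone handicap a healthy cell? Yeast carry so much of one protein that ferries cargo into peroxisomes, small internal compartments, that a transport mutant can appear normal. Cut the supply about tenfold, and healthy cells still deliver while the mutant falters. Spare capacity hides faults until the task gets harder.

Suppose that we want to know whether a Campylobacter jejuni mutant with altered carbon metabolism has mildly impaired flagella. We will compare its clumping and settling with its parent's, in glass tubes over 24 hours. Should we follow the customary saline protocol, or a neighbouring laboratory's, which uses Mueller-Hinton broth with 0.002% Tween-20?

A mild fault is being judged by whether a task gets done, and easy tasks get done despite faults. Settling resembles cargo delivery, with adhesion probably to spare. In saline the mutant could pass for normal, and its defect be dismissed.

Choose the detergent broth. It can uncover a partial defect that saline and plain broth both conceal. It may do so by weakening adhesion, although that is untested and the evidence is narrow, so run the other two liquids alongside at first. Add 10 µL of 1% Tween-20 to each 5 mL of broth suspension, at an optical density of 1.0. Measure clearing at 24 hours, since by 48 the mutant may catch up.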